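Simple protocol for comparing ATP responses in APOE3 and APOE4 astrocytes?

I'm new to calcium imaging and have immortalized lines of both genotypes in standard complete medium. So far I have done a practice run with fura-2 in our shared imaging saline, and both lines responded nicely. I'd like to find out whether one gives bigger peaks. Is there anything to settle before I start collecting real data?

Best answer: Settle the bath, and put 10% fetal bovine serum in it. Ordinary saline makes APOE3 responses grow to APOE4 size within five minutes, concealing what would otherwise be about a 2.5-fold difference. It stays concealed overnight, and medium with B27 or lipoprotein-deficient serum conceals it as well.

Use phenol-red-free DMEM plus serum, buffered to pH 7.4, for everything after dye loading. That means two or three washes, a 20-30 minute rest, the baseline at 37°C and the 100 µM ATP application. Subtract background from each channel and compare the rise in F340/F380.

Alongside, run coverslips given five minutes in lipoprotein-deficient medium, plus some then given five minutes back in complete serum. Only APOE3 should shift, and it should shift back. Collect at least three passages and test genotype against medium as an interaction.

The evidence is narrow, resting on one cell line pair, and lipoproteins are implicated only through depletion. Those controls and a second serum lot will show whether your cells behave this way.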